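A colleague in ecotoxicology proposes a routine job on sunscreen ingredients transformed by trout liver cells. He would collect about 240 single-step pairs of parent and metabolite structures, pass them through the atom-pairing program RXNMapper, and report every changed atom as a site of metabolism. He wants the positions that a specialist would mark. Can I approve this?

Ask for a comparison first. In the mammalian database MetaQSAR, RXNMapper's labels match experts exactly about half the time, against two thirds for LocalMapper or maximum common substructure (MCS) alignment, and over 90% for MCS with AutoSOM's chemical rules. Whether trout data share that gap is unsettled, but it would mean many misplaced sites.

He should run RXNMapper and MCS on about 100 pairs, including hydroxylations, and inspect the pairings wherever labels differ. If differences are rare, he keeps RXNMapper. If MCS gets right what RXNMapper gets wrong, he switches.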